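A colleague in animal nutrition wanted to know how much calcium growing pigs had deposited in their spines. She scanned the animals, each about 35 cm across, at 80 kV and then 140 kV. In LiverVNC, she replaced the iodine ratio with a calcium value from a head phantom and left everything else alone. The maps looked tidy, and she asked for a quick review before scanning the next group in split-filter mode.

Her concentrations are probably about a fifth too low, with calcium left behind in the virtual non-contrast images. The default iodine beam-hardening correction adjusts for size more than calcium needs. She cannot carry that estimate over to the next group: ratios can climb with size in sequential scans but drop with a split filter, where results may saturate black or white. Since scanners may differ, she should measure the slope of low-energy against high-energy HU for calcium standards at two diameters in each mode. She should then switch the correction off, enter the pig-sized slope and recalibrate.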